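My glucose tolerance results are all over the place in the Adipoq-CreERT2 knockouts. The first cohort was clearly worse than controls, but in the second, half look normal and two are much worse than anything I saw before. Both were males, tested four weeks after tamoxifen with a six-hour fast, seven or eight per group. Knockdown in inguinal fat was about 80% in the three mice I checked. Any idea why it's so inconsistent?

I would suspect uneven deletion first. Three mice and one depot can't tell you whether the normal-looking animals recombined well, particularly in visceral fat. Regenotype everyone, measure deletion in both epididymal and inguinal fat, and plot it against each mouse's glucose area under the curve. If they track together, use freshly prepared, fully dissolved tamoxifen, typically 75 mg/kg for five days, and verify every animal.

Test variability is next. An intraperitoneal injection into gut or fat can flatten the curve, while fighting or handling stress can raise it. Look for a weak 15-minute rise in the normal mice, and check the two extremes for wounds, high fasting glucose and unusual weight. Also see whether results cluster by cage or litter.

Tamoxifen itself can alter fat and glucose handling for weeks, so wait six to eight weeks next time and treat controls identically.

If the mice are still alive, the quickest discriminator is to repeat the test after a week or two. Consistent rankings suggest biology, whereas reshuffling suggests technique. Use the same operator and time of day, give 1.5 to 2 g/kg glucose, and collect insulin at 0 and 15 minutes.

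Should nothing explain the spread, the first cohort may have overestimated a modest effect. Analyze both together with cohort as a factor, keep the outliers, and plan on 12 to 15 per group.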